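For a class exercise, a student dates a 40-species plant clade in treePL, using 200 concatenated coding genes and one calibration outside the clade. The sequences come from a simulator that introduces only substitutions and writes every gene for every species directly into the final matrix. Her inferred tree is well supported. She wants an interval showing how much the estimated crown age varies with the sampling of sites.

1. Most people would first date bootstrap trees from the single matrix. When does that fall short?

It falls short when assembly, alignment or completeness filtering could change the crown's depth relative to the calibrated node. All replicates inherit those decisions, so one must re-date under alternative alignments and filters and report the spread, even if the topology holds.

2. Does that concern apply to her matrix?

No, it does not. The simulator supplied complete sequences with every site already in its true column. Nothing was assembled or aligned, and any completeness threshold would retain all the species. There is no processing uncertainty to measure, so the ordinary bootstrap answers her question.

3. How should she proceed?

She should draw, say, 100 site-bootstrap replicates and estimate their branch lengths on her inferred topology. She should then choose smoothing by cross-validation and date each tree with the same calibration. She can report the median crown age and the 2.5th and 97.5th percentiles as sampling uncertainty under that calibration and model.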